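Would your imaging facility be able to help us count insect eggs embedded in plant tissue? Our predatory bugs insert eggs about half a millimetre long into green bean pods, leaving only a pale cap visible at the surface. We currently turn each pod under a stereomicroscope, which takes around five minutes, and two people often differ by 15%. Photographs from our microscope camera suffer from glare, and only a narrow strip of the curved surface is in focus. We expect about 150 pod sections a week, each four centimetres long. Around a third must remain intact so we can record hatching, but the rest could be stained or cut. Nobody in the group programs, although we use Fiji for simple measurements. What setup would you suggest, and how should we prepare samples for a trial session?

Yes, this should be feasible. I'd first try a fluorescence stereomicroscope, since egg caps may stand out against the pod's red chlorophyll fluorescence under blue or UV excitation. If contrast is poor, crossed polarisers on the light and lens will remove most glare.

Hold each section in a rotating cradle and photograph six views, 60 degrees apart. A macro camera at about f/8 covers the whole length, whereas a microscope may need several fields. Combine five to ten focus steps with Fiji's Extended Depth of Field plugin, then count using the Multi-point tool or Find Maxima. Neither requires programming.

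For the trial:

1. Bring about 15 fresh sections spanning low to high egg numbers, plus three without eggs, in boxes with barely damp paper.
2. Mark six lengthwise sectors to prevent double counting, and have two people count each section beforehand.
3. Stain five with 0.2% acid fuchsin in equal parts ethanol and glacial acetic acid overnight, then clear in warm lactic acid, glycerol and water. Split, scrape and flatten them between slides for reference counts.
4. Reserve extra live sections to compare hatching with and without imaging.

Time each method too. If rotation takes over five minutes, batch staining and flatbed scanning may suit the expendable pods better, leaving only 50 a week to image intact.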